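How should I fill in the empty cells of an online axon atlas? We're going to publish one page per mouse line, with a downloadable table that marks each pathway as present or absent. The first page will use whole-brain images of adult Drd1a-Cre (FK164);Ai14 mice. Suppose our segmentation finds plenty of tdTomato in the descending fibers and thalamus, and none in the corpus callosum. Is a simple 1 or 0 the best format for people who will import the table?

You need more than two values, because that callosal zero would be wrong. In this line, Cre-dependent viral GFP reveals callosal fibers where Ai14 shows none. Abundant label in the descending pathway does not establish that other tracts would be visible.

Enter visible pathways as "labeled with reporter" and blanks as "no labeled axons detected with this reporter." Then trace any blank that users might treat as a missing connection.

Inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere of Cre;Ai14 adults and a Cre-negative littermate. Cover several cortical areas across animals, including motor cortex, and include large, strongly expressing injections. Perfuse after three to four weeks and image serially. Search the destination as well as the tract, since branches can appear in the opposite cortex without a visible crossing.

Accept a pathway if the GFP cell bodies contain tdTomato and the littermate is blank. Otherwise, repeat with less virus.

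Give reporter and virus separate columns in your download, and store viral negatives as "not detected," together with the source areas and injection sizes.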